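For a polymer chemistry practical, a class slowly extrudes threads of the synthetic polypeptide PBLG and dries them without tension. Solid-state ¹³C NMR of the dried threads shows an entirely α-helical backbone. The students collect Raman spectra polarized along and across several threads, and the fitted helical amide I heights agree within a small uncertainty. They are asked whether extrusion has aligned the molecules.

**1. What could a quick verdict of "random" get wrong in a protein fiber?**

It could overlook aligned helices of two kinds. Axial α-helices scatter more strongly in amide I under parallel polarization, whereas axial 3₁-helices favor perpendicular polarization. When both contribute comparably, as they may in silk, the differences cancel. Helical bands near 1266 and 1416 cm⁻¹ are then needed to decide.

**2. Could that happen in these threads?**

No. The NMR identifies only α-helices, so there is no 3₁ contribution to offset theirs. Alignment along the thread would show directly as a stronger parallel amide I peak. The ordinary comparison is sufficient, and the students need no additional bands to exclude cancellation.

**3. What should the class calculate and report?**

They should calculate P = (I∥ − I⊥)/(I∥ + I⊥) from the fitted heights and quote the spread among threads. Matching heights give P ≈ 0, far below the roughly +0.7 expected for perfectly axial α-helices. The threads show no detectable axial alignment and are consistent with random orientation, although two polarizations can miss certain tilted distributions.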